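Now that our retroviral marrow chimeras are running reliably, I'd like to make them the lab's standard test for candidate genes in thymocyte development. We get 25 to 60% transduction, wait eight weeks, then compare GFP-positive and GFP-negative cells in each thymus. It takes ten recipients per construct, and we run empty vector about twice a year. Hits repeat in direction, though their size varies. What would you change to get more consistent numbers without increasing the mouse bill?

I'd put the control inside every mouse. Transduce marrow separately with candidate-GFP and empty vector carrying another reporter, such as Thy1.1, then mix before injection. GFP-negative cells are an imperfect reference because transduction favors cycling progenitors and some cells silence the vector, and occasional controls can't correct for those batch effects.

Express the candidate-to-control ratio at each stage relative to the preceding one, using marrow progenitors for the earliest. Hold transduction near 30 to 40% with titered, frozen virus, and keep GFP gates consistent, since copy number changes effect size.

Then split your ten recipients into two independent transductions of four, spending the other two on empty-versus-empty controls. That screens for relative fitness, but competition might shift the control cells too. Before calling a hit cell-intrinsic, split its repeat evenly between candidate and empty-versus-empty mixes and compare each population's absolute numbers between them.

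Before changing anything, regate old files by GFP brightness. If effects track intensity, dose probably explains some of your spread.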